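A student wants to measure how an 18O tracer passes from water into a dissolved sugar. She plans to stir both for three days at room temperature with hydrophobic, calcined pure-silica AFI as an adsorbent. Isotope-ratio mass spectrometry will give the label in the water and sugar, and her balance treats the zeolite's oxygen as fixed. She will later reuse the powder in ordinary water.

Is the zeolite's oxygen fixed? No. AFI starts taking label into its framework within hours in unheated water. Expect it to release label on reuse.

Would unchanged diffraction or 29Si NMR justify her assumption? No. Both assess structure without identifying oxygen isotopes.

What should she do? She should put half of a small portion through each wet procedure, keep half dry, dry both identically, and compare isotope ratios, reading differences beyond scatter as exchange. She should try storing labelled powder dry and using fresh powder instead, and enter each wetted solid's remeasured enrichment in her balance.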